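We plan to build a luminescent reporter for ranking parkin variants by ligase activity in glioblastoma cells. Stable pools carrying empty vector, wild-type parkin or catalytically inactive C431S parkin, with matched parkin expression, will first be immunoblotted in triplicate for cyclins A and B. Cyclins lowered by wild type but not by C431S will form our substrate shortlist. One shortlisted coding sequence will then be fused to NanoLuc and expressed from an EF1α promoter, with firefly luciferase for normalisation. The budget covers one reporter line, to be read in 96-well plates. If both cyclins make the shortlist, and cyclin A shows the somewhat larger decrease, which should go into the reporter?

I need the cyclin whose fusion will respond to parkin's ligase activity, so I should check what a larger decrease on the blot predicts. Empty vector covers transduction and selection, matched expression covers dose, and C431S ties the effect to catalysis. None of these shows that the cyclin protein is being degraded faster.

That gap matters because active parkin may also slow proliferation. If the wild-type pool spends longer in G1, both cyclins will fall, in good part through reduced transcription, and C431S could leave both unchanged. Either could therefore make my shortlist without being a substrate. Using EF1α and the coding sequence alone removes the native promoter and untranslated regions, so a transcriptional decrease would disappear from the reporter. Two cell-cycle cyclins falling together makes this a real possibility, and cyclin A's modest lead does nothing to resolve it.

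Firefly should handle cell number and general expression differences, but it cannot restore a missing response. Nor does it correct for normal cyclin destruction by APC/C during mitosis and G1, which could make the fusion a reporter of cell-cycle distribution.

The fusion is also probably still an active cyclin. Constitutive cyclin A can drive early S-phase entry, whereas cyclin B's kinase partner is restrained by inhibitory phosphorylation until mitosis. That inclines me slightly towards B, but a better tolerated reporter is useless if parkin ignores it, and NanoLuc itself could alter turnover.

I can test this without making a line, by transiently expressing both fusions at low levels in the three existing pools. Reading them with the cells held in the same phase, using a thymidine block, would remove most of the cell-cycle explanation.

Choosing cyclin A on the blot alone carries a serious risk of spending the only line on a reporter that does not measure ligase activity. I will run the transient comparison and use whichever fusion is lowered more by wild type relative to C431S, building neither if neither responds.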